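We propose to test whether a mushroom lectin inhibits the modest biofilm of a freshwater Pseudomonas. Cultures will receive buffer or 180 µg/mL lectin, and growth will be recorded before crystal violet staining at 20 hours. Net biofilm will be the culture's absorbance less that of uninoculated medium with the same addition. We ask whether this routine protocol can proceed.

Reviewers commonly ask whether slower growth could explain a decrease, and the growth readings address that. My concern is the definition of net biofilm, which treats an additive's signal as a fixed quantity that carries over from uninoculated to inoculated wells. If organisms diminish that signal, the net value comes out too low.

Here the error would fall on the lectin arm alone, in the direction the authors hope for. Protein probably adsorbs to the plate and binds dye, and bacteria may limit this. How often it happens is unknown, but it could yield a claim of inhibition with no change in biofilm.

I recommend proceeding with one revision. Since protein-only wells can outstain protein-treated cultures, they should be reported as an interference control and left out of the subtraction. Show all four raw groups, blank both cultures with uninoculated medium plus buffer, and test their difference across independent experiments. If it is near zero, state that staining did not detectably change, and disclose any interference.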